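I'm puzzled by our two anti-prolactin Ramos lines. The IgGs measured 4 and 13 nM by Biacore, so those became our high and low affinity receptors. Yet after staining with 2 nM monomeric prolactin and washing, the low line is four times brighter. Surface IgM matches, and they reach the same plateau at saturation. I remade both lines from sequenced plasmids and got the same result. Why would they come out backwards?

The likeliest explanation is that the 13 nM antibody really is the better binder as surface IgM. Your KDs predict about 33% and 13% occupancy at 2 nM, but soluble IgG affinity can misrank receptors this close, even with monomeric antigen and matched receptor levels. Why is unclear, though isotype, membrane context and Biacore error could all contribute.

To check, titrate prolactin from about 0.1 nM to saturation with quick, identically timed washes, gating on the same narrow IgM range with a Fab stain. Repeat with unlabeled prolactin and a noncompeting antibody, since a label or tag could impair one epitope. Then load labeled prolactin, add excess unlabeled and measure its half-life. If I'm right, the 13 nM line will fill at lower concentrations and probably hold on longer.

It could also just have a faster on-rate, which wins in a short stain. Pull the on-rates and off-rates from the Biacore files, then stain at 2 nM for 5, 20, 60 and 240 minutes and overnight to see whether the 4 nM line overtakes it. Keep the cells cold with azide to limit internalization, and use enough volume to avoid depleting prolactin.

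IgG flowed over immobilized prolactin gives avidity effects, so if that was your setup, remeasure with captured IgG and soluble prolactin at your staining temperature.

The lines themselves are probably fine, so assign high and low from the cell measurements. For a cleaner pair, make point mutants of one antibody with similar on-rates and at least tenfold different off-rates, confirmed on cells.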